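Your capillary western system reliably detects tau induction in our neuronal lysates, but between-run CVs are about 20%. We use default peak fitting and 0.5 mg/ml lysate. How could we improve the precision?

I'd first check whether 0.5 mg/ml is within the linear range, then put a shared reference lysate in every run. Tau is abundant in neurons, so induction can be reliably visible even when the signal is too high to measure precisely.

Before using another plate, reanalyze a few existing runs. Tau isoforms and phosphorylated forms often produce broad, overlapping peaks that automatic fitting divides differently each time. Integrate the whole tau region using dropped lines and consistent baseline settings, check that the fluorescent standards are correctly assigned, and compare the same exposure setting throughout. If the CV falls, fitting was part of the problem.

Next, run twofold dilutions of induced lysate from 1 down to about 0.03 mg/ml. Signal per second that drops in longer exposures, or a dip in the peak's center, suggests substrate depletion. Choose a concentration where both control and induced samples respond proportionally. Then titrate the primary, perhaps from 1:10 to 1:250, and use a dilution on the plateau, where small pipetting differences matter least.

To locate the remaining variation, run one pooled lysate in four to six capillaries on three days. Tight replicates with shifting daily means point to reagents or run conditions, which a reference should largely correct. Freeze it in single-use aliquots at −80°C, include it in two or three capillaries per run, and express samples relative to its mean. Scatter within a run points instead to pipetting, bubbles or evaporation. Use master mixes, avoid volumes below 2 µl, spin the plate for five minutes at about 1,000 × g, and start promptly. Keep denaturation and reagent lots constant, and make DTT and luminol-peroxide fresh.

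If only separately prepared lysates disagree, standardize extraction and normalize to total protein. A between-run CV of 10 to 15% is a reasonable goal. Keep each treated sample with its control on one plate, and if you need better precision for total tau, consider a validated ELISA or MSD assay.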